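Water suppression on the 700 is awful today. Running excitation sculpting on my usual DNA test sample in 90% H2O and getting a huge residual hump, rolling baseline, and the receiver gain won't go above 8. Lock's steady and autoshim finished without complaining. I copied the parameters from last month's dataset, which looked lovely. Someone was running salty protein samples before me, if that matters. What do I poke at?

My bet is that the probe is still tuned for the salty samples, leaving your pulses miscalibrated. Retune and match, measure the proton 90, and recalculate the shaped pulse powers from it, since last month's values came along with the dataset. Then optimise O1 on the water in gs mode.

If the hump persists, suspect the shims, even with a steady lock. Broad or skewed DSS or buffer lines give that away. Check for bubbles and correct sample depth, load a good shim file, and rerun gradient shimming, in 3D if necessary.

If the lines look good, check that the gradient amplifier is on and the gradient strengths copied properly. Failing that, run the 2 mm sucrose standard (2 millimolar), and call the facility manager if that looks bad too.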